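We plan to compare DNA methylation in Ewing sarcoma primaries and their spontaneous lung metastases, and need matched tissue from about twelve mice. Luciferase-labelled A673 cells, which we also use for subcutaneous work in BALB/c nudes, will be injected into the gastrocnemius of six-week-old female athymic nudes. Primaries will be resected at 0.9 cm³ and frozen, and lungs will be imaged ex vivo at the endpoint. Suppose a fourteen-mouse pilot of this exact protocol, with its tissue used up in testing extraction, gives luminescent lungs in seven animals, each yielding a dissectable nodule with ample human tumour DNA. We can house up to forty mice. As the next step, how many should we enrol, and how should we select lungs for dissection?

Seven of fourteen mice gave usable metastases under this exact protocol, so my working yield is one matched pair per two animals enrolled. Before scaling that up, I want to know whether a glowing lung is a fair guide to the tissue we need.

The light requires luciferase, substrate, oxygen and ATP, so it marks living, reporter-expressing cells. Scattered cells or tumour carried over on instruments could glow without providing anything to dissect. But all seven positive lungs yielded a nodule with ample human tumour DNA, which makes empty signals a minor concern.

Could useful nodules stay dark? Blood absorbs light, signal fades after excision, and promoter methylation can silence luciferase. Silencing gives me pause in a methylation study, because it might bias which metastases we collect. Still, nothing here points to it, and missed nodules would not reduce the yield already observed. I would describe the results as applying to reporter-positive metastases, without sectioning every dark lung.

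Nude mice retain natural killer cells, which could restrict lung colonisation, but the pilot already includes that effect, along with the consequences of resection at this size. The subcutaneous work in BALB/c nudes has no bearing on the estimate. I see no reason to change host or repeat the pilot.

That leaves sampling luck. The pilot tissue is gone, so all twelve pairs must be new. At a true rate of one half, twenty-four mice would reach twelve only about 58% of the time, whereas thirty-two would do so about 94% of the time. Even at 40%, thirty-two would average nearly thirteen pairs. Forty seems more than an approximate target warrants.

I would enrol thirty-two, freeze every primary, and select lungs by ex vivo luminescence as in the pilot, dissecting the nodule under the signal. My one precaution is to hold the interval from luciferin to imaging at the pilot's value. Allowing for the small pilot, I am reasonably confident of twelve pairs and expect around sixteen.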